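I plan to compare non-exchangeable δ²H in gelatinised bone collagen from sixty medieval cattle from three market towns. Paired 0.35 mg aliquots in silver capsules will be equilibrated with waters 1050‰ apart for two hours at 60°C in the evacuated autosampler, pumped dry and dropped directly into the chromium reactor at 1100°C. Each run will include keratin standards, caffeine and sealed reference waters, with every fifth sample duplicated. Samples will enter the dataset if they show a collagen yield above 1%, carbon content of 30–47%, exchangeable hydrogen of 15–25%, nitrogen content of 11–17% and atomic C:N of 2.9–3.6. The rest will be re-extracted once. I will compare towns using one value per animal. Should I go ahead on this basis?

The measurement itself looks sound. Hot chromium should prevent the hydrogen cyanide formation that biases nitrogen-rich samples, and dropping capsules straight from the autosampler avoids re-exchange with room air. Waters 1050‰ apart give ample leverage, the sealed waters anchor the scale, and one value per animal keeps duplicates from inflating my sample size.

My acceptance rules are less uniform than they look. Yield, carbon, nitrogen and C:N describe the extract, whereas exchangeable hydrogen also describes what happened in the autosampler. Roughly a fifth of collagen's hydrogen can exchange in principle, but I will measure only what responds within two hours at 60°C. A result of 12% could mean altered collagen, or excellent collagen that the vapour penetrated incompletely. Likewise, a high result could simply mean retained water. I don't know where my system will fall, but it could plausibly put good material below 15%.

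Would my controls separate those explanations? Caffeine has essentially nothing to exchange, and the sealed waters never meet the vapour. Keratin would reveal a gross failure, but it takes up and releases water differently from gelatin. I therefore risk consuming more bone on re-extractions that cannot cure the problem, then excluding good animals, perhaps unevenly among towns.

I will go ahead, but remove the 15–25% window from the inclusion rules, leaving yield and elemental composition to decide acceptance and re-extraction. I will also put one well-preserved, identically gelatinised collagen through the paired equilibration several times beforehand and in every run, to establish what fraction this procedure actually gives. If that control shifts along with the samples, I will repeat the equilibration on existing extracts and leave the bone alone.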